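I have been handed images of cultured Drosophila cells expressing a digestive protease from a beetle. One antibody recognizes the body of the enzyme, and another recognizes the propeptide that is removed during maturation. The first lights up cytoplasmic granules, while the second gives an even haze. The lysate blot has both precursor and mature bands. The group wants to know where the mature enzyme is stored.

I could call the granules mature because they lack propeptide staining, but folding or a binding partner might hide that epitope in fixed cells. The blot cannot settle this, since it denatures everything and pools all compartments.

What I need most is a line that makes precursor with no mature band on a reducing blot. Inhibitor treatment only counts if it passes that same test. I will stain and image both lines identically, using three independent cultures.

For each antibody, I will measure punctateness as 100 × standard deviation / mean cytoplasmic intensity in summed z-stacks, excluding nuclei. I will also calculate Pearson's correlation with a granule marker in three dimensions.

If the antibodies still disagree in the control, I must leave the granules unassigned, since they could hold mature enzyme, hidden precursor, or both. A gap that accompanies only cleavage would support the mature form, which I would confirm by blotting isolated granules. The evidence for masking is indirect, so I will also check for off-target staining in cells lacking the enzyme.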